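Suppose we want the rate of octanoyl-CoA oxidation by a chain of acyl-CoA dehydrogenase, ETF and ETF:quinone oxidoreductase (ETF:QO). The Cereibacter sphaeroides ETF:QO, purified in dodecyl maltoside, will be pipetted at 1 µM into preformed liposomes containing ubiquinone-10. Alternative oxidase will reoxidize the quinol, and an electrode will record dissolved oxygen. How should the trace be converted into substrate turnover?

Begin with the source of the signal. Oxidizing one acyl-CoA to enoyl-CoA releases two electrons, which pass through ETF and ETF:QO to reduce one quinone. Alternative oxidase uses two quinols to reduce one O₂ to water. Each O₂ consumed by the chain therefore represents two acyl-CoA molecules.

Next, ask whether the way the chain is assembled disturbs that relation. Detergent-purified ETF:QO at about 0.5 µM or more impairs ATP synthesis when added to finished vesicles holding bo3 oxidase and ATP synthase. For ATP production, those three proteins must be reconstituted together before detergent removal.

This chain, however, ends in alternative oxidase. No step in the derivation involves a proton gradient, bo3 oxidase or ATP synthase. ETF:QO only has to associate with the membrane and pass on electrons, and it does both when added directly. At steady state, it follows that:

Acyl-CoA oxidation rate = 2 × (O₂ uptake rate with substrate − O₂ uptake rate without substrate).

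Add the ETF:QO straight to the liposomes as planned, record the baseline, start with octanoyl-CoA and apply the formula.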